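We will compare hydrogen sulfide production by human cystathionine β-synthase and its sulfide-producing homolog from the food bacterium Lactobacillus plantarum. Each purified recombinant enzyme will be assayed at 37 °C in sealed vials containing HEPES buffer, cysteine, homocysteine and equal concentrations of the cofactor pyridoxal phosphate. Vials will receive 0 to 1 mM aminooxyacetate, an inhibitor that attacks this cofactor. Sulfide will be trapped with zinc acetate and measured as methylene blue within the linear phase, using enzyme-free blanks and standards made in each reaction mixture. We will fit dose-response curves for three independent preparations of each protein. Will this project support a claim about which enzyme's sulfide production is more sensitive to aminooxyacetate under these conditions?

Less methylene blue could mean either that less sulfide was made or that something interfered with its detection. Thiols such as cysteine and homocysteine can suppress color development, and aminooxyacetate might affect the oxidative chemistry as well. Because your standards are made in each reaction mixture, those effects enter the calibration and should not masquerade as inhibition. Sealed vials and zinc trapping limit losses to the air.

Pyridoxal phosphate can also release some sulfide from cysteine without an enzyme. Left uncorrected, that background could distort the bottom of a curve, especially for the less active protein, but your enzyme-free blanks measure it. Staying within the linear phase also prevents substrate depletion from making the faster enzyme look resistant, and expressing each curve relative to its own uninhibited rate removes the difference in starting activity.

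Aminooxyacetate forms an oxime with free pyridoxal phosphate, so added cofactor will consume some inhibitor and may restore activity to inhibited enzyme. This can shift the apparent half-inhibitory concentrations. However, both proteins face the same cofactor concentration, and any difference in how well they retain or regain it is a real part of their sensitivity in this mixture. Similarly, they may differ in substrate affinity or in how much sulfide comes from cysteine alone versus condensation with homocysteine. That would complicate a claim about intrinsic inhibitor affinity, but you are asking about total sulfide production under stated conditions, which is exactly what you measure.

Finally, one enzyme might not reach half inhibition by 1 mM. You would then have a lower bound for it, which still ranks the pair if the other is clearly inhibited. Three independent preparations will show whether a separation exceeds variation between batches.

Yes, I am fairly confident that this project can support the comparison as you have worded it. None of these possibilities undermines a claim limited to these conditions, so go ahead as planned.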